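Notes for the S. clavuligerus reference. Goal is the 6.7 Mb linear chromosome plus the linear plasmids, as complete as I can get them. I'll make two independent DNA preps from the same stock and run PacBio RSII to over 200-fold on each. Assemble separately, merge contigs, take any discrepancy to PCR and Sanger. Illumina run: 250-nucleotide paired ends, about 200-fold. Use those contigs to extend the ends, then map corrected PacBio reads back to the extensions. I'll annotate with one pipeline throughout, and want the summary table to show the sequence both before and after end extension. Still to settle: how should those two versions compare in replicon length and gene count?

The comparison depends on what library preparation does to the ends of these molecules. Linear Streptomyces replicons carry protein covalently attached to their 5′ ends. Without thorough proteolysis, phenol extraction or silica binding can remove terminal fragments, and even after digestion a residual peptide can block adapter ligation. Shearing creates ligatable ends further in, but selecting long PacBio inserts makes coverage taper towards each tip. Short Illumina fragments can approach much more closely, so extension should work, although the last bases may remain missing. Losing tens or hundreds of bases matters for claiming complete telomeres, but hardly affects the table.

Size selection can also deplete a small linear plasmid from both PacBio libraries. The Illumina contigs should reveal it, and it should be listed as a separately recovered replicon so that it does not inflate the gain from extension.

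False joins during merging could distort lengths more seriously, particularly around terminal repeats or sequence shared between chromosome and plasmids. However, an error would have to survive two independent assemblies at over 200-fold, PCR checks of discrepancies and read mapping. That is unlikely, especially where long reads anchor each extension in unique sequence. Polishing and annotating both versions identically will also keep corrected frameshifts from being counted as genes gained at the ends.

The extended version should therefore be slightly longer, with the same or a slightly higher gene count. A rough expectation is hundreds of bases to several kilobases per extended end, and about one extra gene per kilobase of ordinary coding sequence, with none from short telomeric additions. The chromosome should remain about 6.7 Mb with essentially unchanged internal annotation, while proportional gains may be larger on small plasmids. The table should give bases and genes added at each end, reserving the description "complete" for ends whose telomeres have been confirmed.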